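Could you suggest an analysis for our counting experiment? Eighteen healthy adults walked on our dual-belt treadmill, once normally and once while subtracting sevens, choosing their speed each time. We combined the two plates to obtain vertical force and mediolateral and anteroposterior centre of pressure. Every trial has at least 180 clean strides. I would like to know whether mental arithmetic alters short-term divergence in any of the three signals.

These signals stop diverging rapidly at quite different times: vertical force near 0.5–0.75 stride, mediolateral pressure centre near 1.5–2 strides, and anteroposterior later, despite its stepwise repetition. One common window would compare unlike stages, so I suggest fitting by magnitude.

Use 180 unfiltered strides throughout, splined to 200 points apiece. Embed with each signal's first mutual information minimum and a dimension checked by false nearest neighbours. Track nearest neighbours from different cycles until their mean natural log separation, y, plateaus.

Next, calculate the fraction climbed, [y(t) − y(0)]/[max(y) − y(0)]. Mark where it first reaches 0.1 and 0.9, and regress the original y against strides between those marks. Compare these slopes across tasks, testing speed as a covariate, since slowing down could hide an effect.

My timings are approximate and thinly documented, so check that each line spans the steep section. Abandon the rule if a slow tail dominates. Because superior reliability is unproven, also vary the cutoffs and tracking duration. Add standard step or stride slopes for literature comparisons.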